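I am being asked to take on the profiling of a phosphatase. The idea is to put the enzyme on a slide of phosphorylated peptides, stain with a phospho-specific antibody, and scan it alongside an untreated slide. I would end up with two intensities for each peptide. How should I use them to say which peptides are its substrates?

Most people would calculate 1 − (treated / untreated) and name everything above about 70% a substrate. I can pick candidates that way, but all I'd have shown is reduced antibody binding. Sparse evidence hints that even an inactive mutant may pass such a cutoff, which I can check with matched mutant slides, running every condition twice.

The claim itself needs product. I'll react soluble hits with the enzyme, next to a random non-hit and a known substrate, and follow them by HPLC. Only those that produce the dephosphorylated form will get called substrates.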